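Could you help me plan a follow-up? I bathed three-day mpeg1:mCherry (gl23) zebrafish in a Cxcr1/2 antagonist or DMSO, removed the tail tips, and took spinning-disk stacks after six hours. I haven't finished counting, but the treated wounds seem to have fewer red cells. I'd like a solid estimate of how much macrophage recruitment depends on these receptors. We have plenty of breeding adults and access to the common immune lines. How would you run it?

The most useful change is to repeat it in gl23 crossed to mpx:GFP (i114). Some of your red cells are probably neutrophils, and your antagonist keeps those away from tail wounds. The red count could therefore drop even if every macrophage arrived normally.

1. Select offspring with both transgenes, keeping single-color siblings to set thresholds and check bleed-through.
2. Treat and wound as before, then image both channels through the entire tail.
3. Within a fixed wound region, inspect each slice. Call a cell double-positive only when both signals fill one outline. A red cell with green specks remains a macrophage.
4. Add the double-positives to the green-only cells to get neutrophils. Test the drug's macrophage effect on the other red cells.
5. Report the double-positive share separately for drug and DMSO.

In controls, anticipate something near 15% of labeled cells, although the opposite pairing, mpeg1:GFP with mpx:mCherry, gives nearer 2%. Neither figure is widely replicated, so rely on your own. If the macrophage count still falls, confirm it with a csf1r reporter, omitting pigment cells.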